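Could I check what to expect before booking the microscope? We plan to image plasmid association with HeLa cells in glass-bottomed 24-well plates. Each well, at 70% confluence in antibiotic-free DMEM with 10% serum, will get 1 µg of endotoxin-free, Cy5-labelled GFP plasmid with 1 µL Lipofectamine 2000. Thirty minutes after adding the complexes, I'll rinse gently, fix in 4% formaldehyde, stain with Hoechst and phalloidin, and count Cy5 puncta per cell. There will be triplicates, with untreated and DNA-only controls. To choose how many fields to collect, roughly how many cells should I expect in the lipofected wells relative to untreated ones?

For the lipofected wells to contain fewer cells, some would have to leave the glass before fixation, because thirty minutes is far too short for altered division to show in a line that doubles roughly daily. The first candidate is Lipofectamine toxicity. The familiar thinning after transfection develops over hours, as complexes are internalised, stress responses build and dying cells detach. At your endpoint, much of the material will still be suspended or sitting on cell surfaces. One microlitre is also a modest dose for this well size, and serum, endotoxin-free DNA and the absence of antibiotics all favour tolerance.

The rinse is another way out. HeLa cells can grip glass less firmly than plastic, and rounded mitotic cells may leave with the medium. However, the untreated wells get the same gentle rinse, and there is little reason for such a brief exposure to loosen a healthy, subconfluent layer. Any cell that is stressed but still attached will be fixed in place and counted, whatever its fate would have been the next day.

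The apparent count could also rise, since Hoechst can stain plasmid aggregates that remain after rinsing. Those specks will generally be much smaller than nuclei and will be Cy5-positive, so ordinary nuclear segmentation, supported by your phalloidin outlines, should exclude them. Your fairly low ratio of lipid to DNA may affect how many puncta you see, but it should not change how many cells are there.

I would therefore expect essentially the same number of cells as in untreated wells, around 95 to 100%, with any difference hidden by normal seeding variation. I am quite confident of that ratio, though less so of the absolute density. At 70% confluence, a field about 200 µm across might hold 20 to 30 cells, so ten fields would give roughly 200 to 300 per well before excluding those cut by the edges. Book the microscope for the same number of fields in every condition.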